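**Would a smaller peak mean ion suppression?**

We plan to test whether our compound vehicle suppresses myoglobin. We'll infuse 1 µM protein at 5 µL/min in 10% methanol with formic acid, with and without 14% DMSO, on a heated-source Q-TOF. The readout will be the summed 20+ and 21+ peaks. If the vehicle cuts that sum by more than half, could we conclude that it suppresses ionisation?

**Best answer**

You are using a fixed slice of a distribution to stand for the whole while changing the solvent that shapes it. When the distribution slides, the slice can empty even though the total holds up.

Your slice is on the high-charge side of the envelope, so any loss of charge would make you overestimate suppression. You could reject a usable vehicle while the missing signal sits at higher m/z.

DMSO at roughly 5–15% can lower protein charge in a heated source, by about two or three near 15%. Its slow evaporation doesn't guarantee supercharging, and prior unfolding by acid doesn't prevent the drop. It probably compacts the protein, though that is only inferred. Results are mixed between labs, so check on your instrument.

Record the whole envelope in both solvents with identical source settings. Compare total intensity, and calculate average charge as Σ(zI)/ΣI, where I is the intensity at charge z. A shift should show as gains around 16+ and 17+ while your two peaks fade. Judge suppression from the total, and base later measurements on the strongest adjacent states at 14% DMSO.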